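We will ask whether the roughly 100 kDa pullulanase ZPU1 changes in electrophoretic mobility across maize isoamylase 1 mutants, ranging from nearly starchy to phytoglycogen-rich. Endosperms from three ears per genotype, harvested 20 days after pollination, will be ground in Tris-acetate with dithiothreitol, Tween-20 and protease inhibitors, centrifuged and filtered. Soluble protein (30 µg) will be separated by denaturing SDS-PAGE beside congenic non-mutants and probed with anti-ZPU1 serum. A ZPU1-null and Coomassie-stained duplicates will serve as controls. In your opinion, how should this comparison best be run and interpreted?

My first thought is that these extracts will differ in more than protein. Phytoglycogen is soluble, so much of it will survive centrifugation and filtration, and ZPU1 binds glucans. Could that retard the band in step with mutant severity? On a native gel I would take this seriously. Here, though, heating in SDS and reducing agent unfolds the binding site, and pullulanase forms no lasting covalent link to its substrate. A visible shift would require a substantial share of the enzyme to remain bound throughout denaturation and electrophoresis, which I find unlikely.

I also wonder about the sheer amount of glucan, which could make the richest samples viscous or leave material in the wells. That would tend to smear or bow many bands rather than move ZPU1 alone, and the Coomassie duplicates should reveal it. If neighbouring proteins near 100 kDa line up, it is too small to matter.

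Then I think about resolution. A 1 kDa difference is only about 1% of this protein, and many modifications barely alter migration, so an unchanged band would exclude only fairly substantial changes. The reducing conditions will also erase differences in disulfide state.

I would run the comparison essentially as planned, keeping extracts cold, heating them promptly in fresh reducing sample buffer and using a long run on a roughly 7.5% gel. I would alternate mutants with their congenic controls and identify ZPU1 by its absence from the null. Any apparent shift can be confirmed with a lane of mixed mutant and non-mutant extract, where distinct forms should give a doublet. I would read a reproducible, ZPU1-specific shift as a change in the polypeptide, such as modification or processing, whose nature needs further work such as mass spectrometry. Matching bands would mean no detectable change in denatured mobility.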